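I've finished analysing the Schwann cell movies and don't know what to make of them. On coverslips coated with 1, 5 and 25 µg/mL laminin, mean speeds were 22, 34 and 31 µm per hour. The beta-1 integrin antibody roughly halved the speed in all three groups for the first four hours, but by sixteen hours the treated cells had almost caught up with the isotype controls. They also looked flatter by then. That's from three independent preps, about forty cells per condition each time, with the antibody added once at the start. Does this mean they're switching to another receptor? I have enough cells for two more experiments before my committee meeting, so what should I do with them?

Not necessarily. My first suspicion is that the single antibody dose is being internalised or depleted. Flattening fits either recovered beta-1 function or adhesion through another receptor, perhaps on secreted matrix. I'd use 5 µg/mL laminin for both experiments.

1. Compare a single dose, redosing every four hours, and matched isotype controls. Also transfer sixteen-hour treated medium onto fresh cells. If redosing maintains inhibition and the old medium no longer blocks, antibody loss explains it.
2. If they escape despite redosing, block alpha-6 (covering alpha-6 beta-4) or alpha-v, alone and with beta-1. Otherwise, repeat the redosing experiment to confirm it.

Fix the endpoint coverslips for paxillin and fibronectin staining, and plot prep means. For your committee, you can already say that early migration depends substantially on beta-1.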